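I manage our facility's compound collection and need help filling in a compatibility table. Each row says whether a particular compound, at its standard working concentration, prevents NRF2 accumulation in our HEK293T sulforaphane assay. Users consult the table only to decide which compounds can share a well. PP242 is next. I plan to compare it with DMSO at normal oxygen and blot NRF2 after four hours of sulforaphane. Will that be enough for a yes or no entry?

Yes, a replicated comparison with vehicle answers your question.

More work is needed when someone takes a block by PP242 to mean that NRF2 induction requires mTOR. In HEK293T cells at normal oxygen, PP242 prevents drug-induced accumulation, whereas Torin1, rapamycin and withdrawal of serum and amino acids leave it in place. That pattern is not the same in every lab, so a person claiming a role for mTOR should compare those treatments in their own cells. Your table records only what the compound does. The entry will be equally valid whichever target is responsible, so you can proceed as planned.

1. Seed cells at equal density for four conditions: vehicle alone, vehicle with sulforaphane, PP242 alone, and PP242 with sulforaphane. The wells without activator let you separate a lower baseline from a weaker response.

2. Add PP242 at the facility's working concentration, on the schedule your users follow. Match the final DMSO concentration in all wells.

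3. Incubate with sulforaphane or its solvent for four hours, keeping oxygen the same throughout. Look at the cells before harvesting to make sure that they remain healthy.

4. Lyse promptly with protease inhibitors, because NRF2 is short-lived. Run equal amounts of protein from all four conditions on one gel, and probe for NRF2 and a loading control without saturating the bands.

5. Normalize NRF2 to the loading control. Calculate induction as the value with sulforaphane minus the value without it, separately for vehicle and PP242. The vehicle pair must show clear induction for the run to count.

6. Repeat with independent cultures on at least three days, and compare the two inductions within each repeat.

Enter yes if PP242 consistently abolishes induction and no if induction persists, noting any partial reduction. Record the dose, timing and cell line under the name PP242, and move on to the next compound.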